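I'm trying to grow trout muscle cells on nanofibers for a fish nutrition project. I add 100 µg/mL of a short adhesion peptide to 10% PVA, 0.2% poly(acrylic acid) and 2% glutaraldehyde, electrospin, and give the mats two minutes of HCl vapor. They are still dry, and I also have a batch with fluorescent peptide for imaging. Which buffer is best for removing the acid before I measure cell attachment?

Hold off on buffer. Put the dry mats directly into **1 M NaOH for 12 hours at room temperature**, wearing gloves and goggles because it is corrosive. This keeps the peptide in without a coupling reaction. With water, buffer or medium first, it seeps out over roughly a day, and your normal-looking mats perform like bare PVA. Extra peptide won't compensate.

Afterward, wash in medium until the pH settles at its fresh value. Mount the mats, give them 12 hours of UV, and soak in medium for 6 hours at 37 °C. Cool to your trout culture temperature before seeding.

A few hours later, shake at 50 rpm for 10 minutes and count attached and floating cells. Without shaking, most cells stick weakly even to plain PVA. Your peptide-free control needs NaOH too.

The mechanism is unknown and the conditions aren't optimized, so use your fluorescent batch as a check. Treated mats should release little during a day in water. Include pH-matched standards and dye alone in alkali.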